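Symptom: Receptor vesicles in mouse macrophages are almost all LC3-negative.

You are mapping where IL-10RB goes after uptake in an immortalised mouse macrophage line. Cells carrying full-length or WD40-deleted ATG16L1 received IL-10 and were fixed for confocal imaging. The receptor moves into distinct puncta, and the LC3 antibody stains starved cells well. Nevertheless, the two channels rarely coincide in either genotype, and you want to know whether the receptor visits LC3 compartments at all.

The likely cause is a short encounter. A fixed image shows roughly the arrival rate multiplied by the residence time, so even frequent visits can leave almost no overlap. Brighter staining will not help much. The remedy is to give bafilomycin A1 before the ligand, which probably slows trafficking and degradation enough for the receptor to be caught with LC3.

Do not reject the drug because you are studying the WD40 domain. Bafilomycin blocks V-ATPase-driven lipidation, which needs that domain, yet it exposes WD40-dependent overlap for IL-10RB.

1. Run both genotypes together, ideally with LC3B stably expressed at matched levels, since endogenous LC3 may not perform as well.
2. Pretreat in complete medium, starting with 75–100 nM bafilomycin for one to two hours. Reserve a coverslip that will receive the drug without IL-10.
3. If you label surface receptor, do so next, on ice and with the drug present.
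4. Add warm medium containing bafilomycin and about 50 ng/ml IL-10, and take 30 minutes as your first endpoint.
5. Fix in 100% methanol at −20°C for five minutes, then stain.
6. In each cell, divide LC3-positive receptor vesicles by all receptor vesicles. Report the total too, because losing the domain also lowers early vesicle numbers.
7. Inspect the drug-only coverslip and rescore with one channel shifted. Ordinary autophagosomes accumulate under bafilomycin and raise chance overlap.

Full-length cells should now show more overlap than the deletion. Support for this comes from engineered cells and is thin, so test a few exposures in your macrophages and keep the shortest that clearly separates the genotypes. If none does, treat the result as inconclusive.

A positive result does not prove that LC3 is lipidated on the receptor's own membrane. Also leave the drug out if you go on to measure LC3-associated phagocytosis in these cells, because it inhibits that process.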